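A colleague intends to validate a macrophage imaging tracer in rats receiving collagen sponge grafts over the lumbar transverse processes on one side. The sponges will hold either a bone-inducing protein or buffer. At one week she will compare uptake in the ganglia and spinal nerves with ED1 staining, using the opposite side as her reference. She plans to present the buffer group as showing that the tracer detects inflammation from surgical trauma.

Comparing uptake with ED1 can show whether the tracer follows macrophages. The claim about surgical trauma needs another group. A week after placement beside the rat spine, a buffer-soaked collagen sponge can leave more macrophages in ganglia and nerves than the operation does alone. A tracer might detect that larger population and still miss the response to surgery. The opposite side cannot settle this, as it receives neither dissection nor graft. Early ATF-3 staining would not help either, because that injury signal is similar with and without the sponge.

She should give about five rats the identical exposure and close without a graft, alongside at least five buffer-sponge rats. After imaging on day 7, a blinded reader should count ED1-positive cells per area in evenly spaced ganglion and nerve sections. Any clear excess in the grafted rats belongs to sponge plus buffer. Otherwise she should report no implant effect detected at that time with those numbers.

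I recommend approval once the ungrafted operated group is added, with the trauma claim resting on that group's uptake.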